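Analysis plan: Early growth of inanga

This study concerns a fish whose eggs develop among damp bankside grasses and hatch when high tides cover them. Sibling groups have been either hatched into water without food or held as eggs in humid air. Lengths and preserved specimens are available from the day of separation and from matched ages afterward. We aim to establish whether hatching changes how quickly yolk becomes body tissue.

The usual first move would be to compare sizes and credit any difference to yolk. However, hatchlings may swallow particles even in water that looks clean. We will therefore first examine both groups microscopically, opening opaque bellies and grading yolk, foreign gut material and feces separately, with unhatched siblings as the reference. Conclusions about yolk will cover only ages preceding ingestion. Differences arising later will be reported as growth that could reflect yolk use or feeding. Support for this precaution is slight and comes from a frog, so our inspection will test its relevance.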